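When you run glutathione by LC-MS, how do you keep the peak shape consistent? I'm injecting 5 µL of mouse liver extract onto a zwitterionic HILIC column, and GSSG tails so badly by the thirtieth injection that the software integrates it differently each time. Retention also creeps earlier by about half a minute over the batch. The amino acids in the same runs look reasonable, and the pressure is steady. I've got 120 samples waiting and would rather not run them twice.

My best bet is that liver matrix is building up on the column, with metal interactions adding to the tailing. GSSG is much more sensitive to both than most amino acids, and fouling can shift retention without raising pressure. I'd hold the 120 samples until a pooled extract survives a test run.

First, replace the guard and clean the column according to its manual, usually with a mostly aqueous, higher-salt wash. Then cut the load by injecting 2 µL or diluting three to fivefold, keeping the sample near 70% acetonitrile if GSSG recovery allows. Finish each gradient with a few minutes at about 60 to 70% aqueous to clear salts.

If tailing persists, add 5 µM medronic acid to the mobile phase, checking for signal suppression, and use PEEK-lined or other inert hardware where possible. Incomplete equilibration or changing buffer is the other likely contributor, particularly to the drift. Allow at least ten column volumes between injections and use fresh, capped, 10 to 20 mM ammonium buffer. Ammonium carbonate near pH 9 works well if your column tolerates it, but should be made daily.

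To separate these, inject a neat GSSG standard on the deteriorated column. A good peak points to matrix or solvent effects in the sample itself. If it tails, retest after longer equilibration with fresh buffer, then after cleaning, then with medronic acid, and see which restores it.

Next, run about forty injections of pooled extract. If those hold, run randomised blocks of thirty samples, with five conditioning injections first, a pooled QC every eight to ten, and a wash between blocks. Add isotope-labelled GSH and GSSG, and keep waiting aliquots at minus 80 °C, because GSH oxidation inflates GSSG in the autosampler.

If HILIC still won't hold, switch to an aqueous-compatible C18 column with 0.1% formic acid and a low-organic sample solvent. For future tissue, add N-ethylmaleimide at extraction to preserve the GSH to GSSG ratio.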